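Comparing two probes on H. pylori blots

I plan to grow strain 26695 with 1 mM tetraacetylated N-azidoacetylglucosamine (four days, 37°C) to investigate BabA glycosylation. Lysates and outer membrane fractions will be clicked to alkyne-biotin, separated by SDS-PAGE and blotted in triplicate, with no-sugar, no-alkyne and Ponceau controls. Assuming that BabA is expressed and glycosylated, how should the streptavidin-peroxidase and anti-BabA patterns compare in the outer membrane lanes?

The two probes report different things. Anti-BabA detects a particular polypeptide, whereas streptavidin detects any blotted material that incorporated the azide and acquired biotin. H. pylori incorporates this sugar into numerous glycoproteins, so even an outer membrane fraction should give a more complex pattern with streptavidin than with the antibody.

One possible complication is lipopolysaccharide, which contains N-acetylglucosamine and is concentrated in this fraction. Any labelled lipopolysaccharide would disappear in both the no-sugar and no-alkyne controls, just as a glycoprotein would. However, it mostly runs as fast-moving core material and a ladder or smear below BabA. To obscure the comparison, it would need to be heavily labelled and extend strongly into the region around 80 kDa. Some lower background is plausible, but a discrete imitation of the BabA band is unlikely. Proteinase K treatment would resolve any doubtful signal, since protein bands disappear while lipopolysaccharide persists.

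A second consideration is that several related outer membrane proteins are similar in size to BabA. They could contribute to a streptavidin band at that position. This does not alter the prediction, but it means that alignment alone supports BabA glycosylation without proving it. Firm assignment would require detecting biotin on immunoprecipitated BabA or showing loss of the signal in a babA deletion strain.

Under the stated assumptions, anti-BabA should give one main band at roughly 75 to 80 kDa, and streptavidin-peroxidase should show a band at the same position among several others. Their intensities need not match, and the small biotin tag should cause little visible shift. In the no-sugar and no-alkyne lanes, the anti-BabA band should remain and Ponceau staining should be comparable, while the streptavidin signal should fall to background.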